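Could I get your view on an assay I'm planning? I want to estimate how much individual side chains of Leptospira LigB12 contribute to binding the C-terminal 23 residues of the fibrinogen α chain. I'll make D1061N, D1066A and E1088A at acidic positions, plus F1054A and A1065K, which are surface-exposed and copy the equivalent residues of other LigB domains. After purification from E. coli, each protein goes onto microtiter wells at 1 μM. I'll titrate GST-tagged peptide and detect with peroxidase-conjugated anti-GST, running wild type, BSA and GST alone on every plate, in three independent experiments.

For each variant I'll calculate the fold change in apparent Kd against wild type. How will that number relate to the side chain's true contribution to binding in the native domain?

Let's start with what makes the colour: GST that remains in the well after washing. Our BSA and GST-alone wells cover general stickiness. If a side chain contributes nothing, we should get the wild-type midpoint. Poorer coating would mainly lower the plateau, so we fit that separately for each protein.

Could we lose binding because a substitution wrecks the fold? To mislead us, it would have to unfold a substantial fraction of the protein. Ig-like domains usually tolerate single surface changes, the acidic residues are probably exposed, and F1054A and A1065K use residues that sister domains already accommodate. Moreover, a partly dead population would tend to lower the plateau while the surviving molecules kept their affinity. Misfolding is therefore an unlikely explanation for a shifted curve, although a circular dichroism comparison would be sensible for any variant that goes completely flat.

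Next, GST is a dimer, so it may bridge neighbouring domains, and washing favours long-lived complexes. Our apparent Kd is therefore not a solution Kd. Much of that distortion is shared by wild type and variants, so the ranking should survive, but it need not cancel exactly. Strong bridging could exaggerate a ratio, which matters for precise energies much more than for identifying important positions.

Finally, we should be clear about what each substitution asks. The alanine replacements remove most of a side chain, D1061N tests the charge while keeping the shape, and A1065K introduces bulk and charge. A loss with that last variant places the position at or near the interface without measuring what alanine itself contributes.

We can expect the fold changes to be a fair, semiquantitative guide to local effects on binding, rather than a report of structural damage. Tenfold corresponds to roughly 1.4 kcal/mol for that substitution. If we want to quote such energies firmly, we should calibrate wild type and one weakened variant in solution with monomeric peptide.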